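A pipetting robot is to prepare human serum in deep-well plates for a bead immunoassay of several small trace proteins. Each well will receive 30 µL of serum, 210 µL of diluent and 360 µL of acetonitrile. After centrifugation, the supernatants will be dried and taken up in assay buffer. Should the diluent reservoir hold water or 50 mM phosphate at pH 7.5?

The amount reaching the beads is proportional to serum concentration times s, the fraction staying dissolved. We therefore need high s for targets and low s for albumin.

These wells reach twentyfold dilution and 60% acetonitrile. Water meets both requirements for small markers as a group. With phosphate, markers precipitate at lower solvent percentages, closing that window and lowering the signal.

For albumin and each target, spiked intact, redissolve both dried fractions in the same buffer and calculate s = supernatant amount / (supernatant amount + pellet amount). Fill the reservoir with water, and accept each target on its measured recovery.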